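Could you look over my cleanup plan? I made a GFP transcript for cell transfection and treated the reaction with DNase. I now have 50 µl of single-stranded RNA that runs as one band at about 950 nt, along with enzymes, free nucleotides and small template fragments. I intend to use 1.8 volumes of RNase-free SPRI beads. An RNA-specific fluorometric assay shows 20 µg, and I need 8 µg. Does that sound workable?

Start with the length of the shortest molecule you need to keep, because that decides whether ordinary bead conditions will work. Single strands of roughly 20 to 70 nt need added isopropanol, and their recovery changes sharply with both length and alcohol concentration. Your transcript is 950 nt, far above that range, so the PEG and salt in the standard suspension are enough. Go ahead with your plan.

1. Bring the beads to room temperature, resuspend them and mix 90 µl into your sample.
2. Allow five to ten minutes for binding, then use the magnet and remove the clear supernatant.
3. Rinse the pellet with freshly prepared ethanol wash as the supplier directs, and air-dry it briefly without letting it crack.
4. Elute in 40 µl of RNase-free water, resuspending thoroughly.
5. Repeat your RNA assay and check that the band is intact.

Nucleotides and tiny digestion products will largely wash away. You need only 40% recovery, and a routine cleanup of a transcript this long should comfortably exceed that.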